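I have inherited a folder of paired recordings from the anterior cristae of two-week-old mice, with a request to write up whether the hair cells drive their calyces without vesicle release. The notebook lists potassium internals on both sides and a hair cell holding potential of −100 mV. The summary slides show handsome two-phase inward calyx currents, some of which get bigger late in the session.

What else could make these currents? If the hair cell seal broke, each depolarization would eject pipette K+ beside the calyx, giving a graded response with fast and slow phases. The slides cannot rule that out, so I need the simultaneous presynaptic traces, unsubtracted, block by block.

Holding current comes first. Under about 1 nA in magnitude implies over 100 MΩ, whereas 10 nA implies an almost open tip. Then I need evidence of a membrane: capacity transients on ±10 mV steps, a curved current-voltage relation, and tails. I won't judge by evoked amplitude, since real type I conductances are huge.

On the calyx side, I'll compare the jumps at step start and end, then compare the slow time constant with that from the calyx's own +10 mV pulse. Symmetry and agreement within roughly 10% would count against transmission.

Those numbers are only guides, and partial failures may slip through, so I'll compare early and late sweeps within each pair. Only blocks with a demonstrably intact hair cell go into the write-up.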